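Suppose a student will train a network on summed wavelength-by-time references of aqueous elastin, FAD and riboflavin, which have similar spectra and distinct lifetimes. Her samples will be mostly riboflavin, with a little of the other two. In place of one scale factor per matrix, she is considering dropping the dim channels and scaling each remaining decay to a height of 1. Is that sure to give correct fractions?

What can go wrong without the change?

The network can pass synthetic validation yet miss a minor component in real mixtures, probably misled by the intensity pattern across wavelengths.

Is the change sure to work?

No. It is known to work only for elastin-rich mixtures on one spectrometer, and it cannot repair distorted decay shapes.

What should she do?

She should compare both scalings, with and without dim channels, on three to five known real mixtures, varying the minor and dominant components. Unless whole-matrix scaling proves accurate, she should adopt the change once a fresh mixture confirms it.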